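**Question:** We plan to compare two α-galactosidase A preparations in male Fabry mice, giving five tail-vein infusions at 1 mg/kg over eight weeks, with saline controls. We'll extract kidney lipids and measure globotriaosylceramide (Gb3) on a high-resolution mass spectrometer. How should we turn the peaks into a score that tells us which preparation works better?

**Best answer:** Your analyte is a family of molecules, so any single score will merge things that may behave differently. Members that stay unchanged dilute a change in the rest, and members that move the opposite way can cancel it. In progranulin-related dementia, for instance, cortex loses the mature form of an enzyme while an immature form builds up, and an antibody that sees both can hide the loss.

In your kidneys, the indifferent members are known to be Gb3 species with one or two extra ceramide hydroxyls. If they make up half the total, preparations leaving 10% and 20% of the rest will read 55% and 60%. You might call a twofold difference a tie.

Infused enzyme lowers non-hydroxylated Gb3 and barely touches the other two classes, so acquire all three, across acyl chains from about C16 to C26. Quantify against your internal standard, normalise to protein, and sum each class for each mouse. Rank the preparations on the non-hydroxylated sum, and report the mono- and di-hydroxylated sums separately.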